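Anyone tracking immune cells would expect equal attractant in a collagen gel and its bath to give zero directed movement. Cells can nevertheless creep outward, perhaps because collagen captures attractant, so subtracting this control can understate migration.

Mouse breeders similarly expect a gene tagged for deletion to work until deleted. In one Atf4 line, the tag already wrecks splicing, so removing the gene changes nothing. Both baselines contain part or all of the effect being sought.

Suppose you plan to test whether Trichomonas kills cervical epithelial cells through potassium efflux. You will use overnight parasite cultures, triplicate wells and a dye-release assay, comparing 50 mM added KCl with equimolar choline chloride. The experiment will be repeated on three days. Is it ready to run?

| Case | Presumed neutral | Possible hidden action |
|---|---|---|
| Gel | Uniform attractant | Steers cells |
| Mouse | Inserted tag | Disables the gene |
| Your assay | Added choline | Prevents lysis |

If choline protects, you will underestimate potassium's effect and may wrongly reject efflux. With amoebae on intestinal cells, 50 mM choline or sodium chloride can suppress most killing, for uncertain reasons. Whether Trichomonas behaves similarly needs checking against wells without extra salt.

Add those wells, then titrate KCl and both control salts twofold from about 1.5 to 50 mM, with parasite-free blanks. Include potassium sulfate at half the molarity. Judge selectivity by the dose that halves killing, which should be similar for the potassium salts, per potassium ion, and reliably higher for both controls.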